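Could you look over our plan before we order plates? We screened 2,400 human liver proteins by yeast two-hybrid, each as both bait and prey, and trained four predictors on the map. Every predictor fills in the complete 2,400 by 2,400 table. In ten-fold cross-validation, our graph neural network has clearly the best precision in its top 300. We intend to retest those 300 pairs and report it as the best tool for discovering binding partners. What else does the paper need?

First count how many of those 300 pairs are a protein with itself. Self-pairs can be positive tens of times more often than other pairs, so a model that favors them can win cross-validation while finding almost no partners. Your retest would agree, because real homodimers confirm. Your network may not do this, but check before ordering.

1. Work out the two base rates. With S self-interactions and E interactions between different proteins, yours are S/2,400 and E/2,878,800. Their ratio estimates the reward for simply guessing the diagonal.

2. Tally self-pairs in all four top lists and among their held-out hits. Counting distinct proteins will not help, since 300 self-pairs cover 300 proteins. If every list has few, expect precision to change little.

3. Redo the comparison, which is the step that decides your claim. Delete the diagonal and training pairs from every model's candidates, and delete self-interactions from the held-out positives. Take a new top 300, then recompute precision and area under the precision-recall curve. In per-protein rankings, exclude each protein from its own row.

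4. Assess homodimer prediction on its own, against random self-pairs and self-pairs ordered by training degree, meaning the number of known interactions. Self-interacting proteins tend to be well connected.

5. Compare the masked lists with a baseline that multiplies the two proteins' training degrees, and stratify by degree. Look for predictions crowded into a few dense families.

6. Order plates from the masked lists, adding positive and random reference pairs. Report positives/(positives + negatives) with confidence intervals, counting any self-pairs you test separately. List failed tests and autoactivators apart from these.

Call the network the better partner finder only if it still leads off the diagonal. If the lead vanishes, report that it came from predicting self-interactions, which has its own uses.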